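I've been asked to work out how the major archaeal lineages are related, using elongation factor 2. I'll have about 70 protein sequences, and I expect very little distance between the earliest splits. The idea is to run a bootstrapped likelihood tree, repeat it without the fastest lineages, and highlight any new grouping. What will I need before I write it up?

I'll need more than this protein. In eukaryotic RPB1 trees, slow sequences can form a surprising clade whose strong support survives dropping the fast lineages. I should watch for that in archaea too, so a stable bootstrap won't be enough. For any novelty, I'll build trees from other genes where its members aren't unusually slow and search those alignments for shared indels. If that corroborates the group, I'll accept it, slow or not. Failing that, I'll describe it as unresolved by elongation factor 2.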